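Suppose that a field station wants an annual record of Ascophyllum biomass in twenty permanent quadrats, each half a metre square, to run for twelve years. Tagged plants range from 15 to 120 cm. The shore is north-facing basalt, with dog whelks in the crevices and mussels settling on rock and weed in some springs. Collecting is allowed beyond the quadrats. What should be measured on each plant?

Whatever is chosen will be an indirect total, converted wholly into one quantity. Such conversions overestimate when something else adds to the total. Microbiologists meet this when they equate glucose loss with uptake: some bacteria oxidise much of the sugar to a product that stays outside the cells, and so appear to have eaten more than they have.

On this shore, the total would ordinarily be the canopy's maximum circumference, and the addition would be mussels. Their arrival and disappearance would enter the record as growth and dieback. Removing them is no solution, since shoots stitched together by byssus break on separation.

Although maximum circumference calibrates best, the station should give it up for a girth obtainable in all twelve years. Measure length to the longest tip, and circumference around all shoots 2–3 cm above the holdfast, keeping tape height and tension constant. Treat about 200 plants beyond the quadrats identically, then harvest, clean and weigh them. Fit ln(mass) against ln(length × basal circumference), back-transform with a bias correction, and total each quadrat.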